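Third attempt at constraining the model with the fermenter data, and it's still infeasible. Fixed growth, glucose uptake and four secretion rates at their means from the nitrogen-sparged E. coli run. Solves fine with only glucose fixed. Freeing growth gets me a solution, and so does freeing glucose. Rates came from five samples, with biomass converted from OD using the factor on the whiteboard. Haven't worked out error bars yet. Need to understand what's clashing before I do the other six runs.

My best bet is that I've fixed more growth than the measured glucose can support, given those products. Six exact values leave no room for error in the carbon, electron and ATP balances, so even a small mismatch could do it. Either release would relieve that shortage, so neither identifies the faulty measurement.

The whiteboard factor is my first suspect. Overestimating dry weight per OD shrinks every specific rate while leaving growth unchanged, so the cells appear to grow on too little ATP. I'd expect roughly 0.3 to 0.5 g/L per OD unit, but should dry and weigh washed cells in triplicate. Just as plausible is the model's ATP maintenance, if it was fitted to aerobic cultures. That fit absorbs any overestimate of respiratory ATP, so it can demand more than fermentation supplies. Next is ethanol stripped by the nitrogen, which would upset the electron balance. A sparged, cell-free ethanol solution under the same conditions will give me a correction.

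The quickest test is to maximise growth with the other five rates fixed, then minimise glucose uptake with growth restored. Gaps of a few percent could just be noise. I'll then try three changes separately: scaling all five exchange rates up together, freeing ethanol, and replacing maintenance. For fast growth on glucose, I'll try a growth-associated cost near zero and a non-growth cost near 20 mmol ATP/gDW/h. Those values may not hold for my strain, so I'll vary both and check against the other runs. If only freeing ethanol works, and it rises, stripping is likely. Scaling and maintenance can mimic each other, so the dry weight must decide between them. I'll also total carbon and electrons by hand, allowing for biomass, CO2 and hydrogen, and check that those gases and unmeasured products can leave the model. Recovery well above 100% points to the data.

For error bars, I'll regress log OD against time and each concentration against biomass, using only exponential samples and correcting for base dilution. Each concentration slope times growth rate gives a specific rate, and its 95% interval gives the bounds.

If it's still infeasible, I'll add slack to each measurement and minimise the deviations, weighted by standard error. Across all seven runs, a correction that keeps the same direction will expose a systematic error.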